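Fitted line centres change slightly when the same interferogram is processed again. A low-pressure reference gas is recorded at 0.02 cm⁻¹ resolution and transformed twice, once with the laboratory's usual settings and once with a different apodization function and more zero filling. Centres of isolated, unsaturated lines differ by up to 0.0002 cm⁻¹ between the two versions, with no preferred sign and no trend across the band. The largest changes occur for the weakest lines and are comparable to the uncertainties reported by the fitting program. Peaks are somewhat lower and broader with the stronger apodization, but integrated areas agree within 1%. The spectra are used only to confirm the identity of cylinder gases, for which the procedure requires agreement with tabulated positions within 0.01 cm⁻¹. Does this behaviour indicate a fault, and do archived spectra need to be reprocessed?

There is no sign of a fault, and the archived spectra do not need reprocessing. Your largest change is one fiftieth of the 0.01 cm⁻¹ tolerance and one hundredth of the resolution, so it has no practical bearing on identification.

Everything you describe is expected:

- Apodization reweights the noise in the interferogram and changes the line shape, while zero filling changes the points supplied to the fit. Fitted centres therefore move slightly, most of all for weak lines.
- Stronger apodization makes peaks lower and broader while preserving their area, as your 1% agreement shows.
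- A scale or phase error introduced by processing would generally give shifts with a common sign or a trend across the band, and you see neither.

Carry on with the laboratory's usual settings, and record the apodization, zero filling and phase correction with each result so that it can be reproduced. Keep your routine reference-gas check against tabulated positions too, since that tests the absolute scale, which two transforms of one interferogram cannot do.

It is worth filing this comparison with the method records, noting that the processing change moved centres by at most 0.0002 cm⁻¹. It makes useful evidence of robustness if an auditor asks.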